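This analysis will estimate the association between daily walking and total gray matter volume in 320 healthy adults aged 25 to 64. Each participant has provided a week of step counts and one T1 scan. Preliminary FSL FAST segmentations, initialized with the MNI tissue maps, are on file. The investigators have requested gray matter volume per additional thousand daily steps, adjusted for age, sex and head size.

Volumes will be recomputed before modeling. MNI initialization may understate gray matter, and priors averaged from the existing segmentations would retain some of that bias.

We will segment all scans without priors, construct templates in ten-year age bands, and average the warped partial volume maps by tissue. Final FAST runs will use each participant's age-matched priors for both initialization and final classification (`-A`, `-a` with the transform, and `-P`). These volumes will enter the regression. Because no established correction factor exists and evidence at older ages is limited, accuracy will be checked against manually labeled, held-out scans.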